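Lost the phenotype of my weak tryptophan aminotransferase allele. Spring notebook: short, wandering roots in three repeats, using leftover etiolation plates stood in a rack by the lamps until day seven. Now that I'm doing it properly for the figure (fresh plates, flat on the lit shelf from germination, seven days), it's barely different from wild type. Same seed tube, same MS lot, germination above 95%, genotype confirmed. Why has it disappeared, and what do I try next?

You probably removed the conditions that revealed it. Assuming those leftover plates already carried etiolated seedlings, the spring roots grew upright with a dark start followed by light. That combination can give wei8 (taa1) wandering roots and degenerating meristems, although it looks nearly normal flat in the light. Why is unknown, and your allele may respond differently.

1. Recreate spring on fresh plates, upright throughout, with three days in foil and four in continuous light by the same lamps. Include wei8 as a positive control.
2. Alongside, run upright plates lit throughout and flat plates under both regimes, with about 20 mutant and 20 wild-type seedlings each. This separates light history from orientation.
3. If neither matters, check the old recipe for ACC or different sucrose, and compare sealing tape and rack temperature.

Mark the root tips at transfer to measure subsequent growth. In the figure, show both conditions and state orientation and light schedule. Should the phenotype stay elusive, try 0.2 to 1 µM ACC in darkness and look for reduced root inhibition.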